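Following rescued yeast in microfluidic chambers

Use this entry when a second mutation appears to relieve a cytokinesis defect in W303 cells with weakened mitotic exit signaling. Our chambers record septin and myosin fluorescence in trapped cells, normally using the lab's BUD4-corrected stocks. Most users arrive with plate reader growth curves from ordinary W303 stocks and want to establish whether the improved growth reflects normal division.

1. Prepare control, defective, suppressor-only and suppressed strains with both corrected and native truncated BUD4, because correction can alter rescue. Hyperactive Tem1 lets DMA2-overexpressing cells clear septins and proliferate either way, but their DNA profiles recover only with the truncation.
2. Load both versions into chambers and score septin clearance and constriction individually, since these are distinct steps.
3. Measure growth and synchronized DNA content in all eight, because proliferation can conceal delayed separation.
4. Confirm the defect and report rescue within each allele, since mixing backgrounds can falsely suggest complete recovery.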